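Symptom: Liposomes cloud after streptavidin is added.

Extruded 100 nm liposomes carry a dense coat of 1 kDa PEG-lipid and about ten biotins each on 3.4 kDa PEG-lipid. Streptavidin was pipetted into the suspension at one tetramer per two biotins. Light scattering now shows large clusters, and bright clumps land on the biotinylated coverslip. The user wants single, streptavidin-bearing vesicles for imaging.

Likely cause: Streptavidin is bridging vesicles. When protein is scarce, a tetramer bound to one liposome readily finds an unoccupied biotin on another.

Coating check: PEG-coated particles can also load poorly when a few ligands sit on chains of the same length as a dense surrounding brush. The ligands are then buried, and even a large protein excess can leave most particles empty. Here the 3.4 kDa tether extends well beyond the 1 kDa coat, so that problem does not apply. Keep the formulation and use the ordinary remedy of excess protein.

Remedy:

1. Start with fresh liposomes, because the existing bridges are effectively permanent.
2. Prepare streptavidin at about a hundredfold excess over biotin, for example 200 nM against 2 nM after mixing.
3. Add the liposomes slowly to the stirred protein, so that sites are capped before vesicles meet.
4. Incubate for an hour and remove free protein by size exclusion.
5. Confirm that the diameter is near its original value and that single vesicles attach to the coverslip.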